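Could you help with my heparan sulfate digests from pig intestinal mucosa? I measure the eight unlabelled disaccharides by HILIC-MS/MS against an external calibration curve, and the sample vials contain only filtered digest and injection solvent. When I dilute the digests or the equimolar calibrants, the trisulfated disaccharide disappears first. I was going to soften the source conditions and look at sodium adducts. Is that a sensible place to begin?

Yes, begin there. When a structural analogue is spiked in as internal standard, its background can set the detection floor for the analyte it most resembles, and that would need checking first. Your vials contain no such spike, so that cause is absent. Inject authentic trisulfated disaccharide and extract its intact, sulfate-loss and sodium-adduct ions. Soften the source if sulfate loss is substantial, and reduce sodium contamination if adducts dominate. If sensitivity remains poor, test for adsorption and matrix suppression. Then confirm the working limit with replicate low standards.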